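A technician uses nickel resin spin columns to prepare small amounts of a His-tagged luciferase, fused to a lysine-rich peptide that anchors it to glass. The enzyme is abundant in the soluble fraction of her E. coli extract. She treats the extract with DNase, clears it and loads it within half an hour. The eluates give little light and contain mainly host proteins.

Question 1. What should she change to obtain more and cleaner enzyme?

She should mix the uncleared lysate with 0.2% sarkosyl (N-lauroylsarcosine) for 15–18 hours at room temperature, then clarify and load. The imidazole eluent should also contain 0.2%, which she dialyzes out afterward.

Question 2. Why might DNase and speed be insufficient?

Positively charged fusions often escape nickel resin despite being soluble, perhaps because their tags are hidden. This detergent can improve binding without unfolding them.

Question 3. How can she confirm the benefit?

Few proteins have been tested, so she should compare treated and untreated portions for unbound target and light output per mole.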